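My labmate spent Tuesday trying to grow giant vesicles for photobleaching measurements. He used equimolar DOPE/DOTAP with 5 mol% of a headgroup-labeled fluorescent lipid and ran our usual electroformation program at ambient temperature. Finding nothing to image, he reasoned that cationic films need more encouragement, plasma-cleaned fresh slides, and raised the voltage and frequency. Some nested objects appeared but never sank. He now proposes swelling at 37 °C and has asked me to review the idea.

I would send the temperature the other way, down to 3 ± 1 °C. Warming helps when lipid chains need melting, but his are already fluid. What he needs is a temperature at which the whole formulation, label included, forms separable bilayers.

At 5 mol%, an aromatic label is a structural ingredient, and headgroup labels are particularly apt to encourage nonlamellar arrangements. Such mixtures are lamellar at refrigerator temperature, can become interconnected around 20 °C, and are rich in connections and inverted micellar structures at 37 °C. This is the likely, though unproven, reason that addressing charge alone gets him nowhere.

He should keep the plasma cleaning, vacuum-dry a fresh film for 15 minutes, and electroform in 150 mM sucrose for three hours in the cold. A fresh film is prudent because structures formed while warm appear to persist. He should tune the amplitude upward from the DOPC value only in chilled runs. After half an hour in osmotically matched glucose at 20 °C, he can select settled vesicles and bleach them at room temperature.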